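A genome analyst would naturally assume that DNA carried along by a jumping element must be long enough to map to one place. Yet real passenger segments can be tiny, or shared among several insertions. Requiring length and uniqueness undercounts them.

A geneticist studying heat-sensitive cells might similarly keep only amino acid substitutions in essential genes. But heat can make a dispensable protein necessary, so the culprit may be a discarded gene loss. Both filters mistake the familiar example for the definition.

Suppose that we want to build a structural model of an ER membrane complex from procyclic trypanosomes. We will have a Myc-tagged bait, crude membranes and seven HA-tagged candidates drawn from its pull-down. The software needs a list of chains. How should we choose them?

Any single entrance test risks excluding atypical members. The tempting one is that each candidate must recover the bait. Like tiny segments and lost genes, genuine subunits that precipitate only one way would vanish, leaving holes in the model. Findings vary between laboratories, so check both directions, but give neither a veto.

Begin with native PAGE of mildly solubilized membranes, blotting for both tags. Include untagged cells, as anti-HA alone can mimic a complex near 720 kDa. Model the chains that reproducibly co-migrate with the bait and specifically co-precipitate either way. Because detergent can dislodge individual subunits, lower its concentration before retagging or omitting a candidate with no native band.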